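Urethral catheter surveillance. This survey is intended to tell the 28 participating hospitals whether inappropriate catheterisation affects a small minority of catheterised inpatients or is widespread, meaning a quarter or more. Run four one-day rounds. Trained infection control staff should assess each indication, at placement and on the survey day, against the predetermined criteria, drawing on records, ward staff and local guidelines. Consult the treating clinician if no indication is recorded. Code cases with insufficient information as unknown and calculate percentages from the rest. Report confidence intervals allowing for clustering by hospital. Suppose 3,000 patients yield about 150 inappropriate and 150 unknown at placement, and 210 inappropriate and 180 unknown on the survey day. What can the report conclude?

I'll start with the classifiable cases. At placement, 150 of 2,850 are inappropriate, or 5.3%, and on the survey day it is 210 of 2,820, or 7.4%.

My first worry is the unknowns, since a catheter that nobody can explain is quite likely to be unjustified, and dropping those would flatter the result. But I can put a ceiling on that. If every unknown were inappropriate, I would get 300 of 3,000 at placement, or 10%, and 390 of 3,000 on the survey day, or 13%. Both fall far short of the 750 patients needed for a quarter. Clustering is unlikely to bridge the gap: even with an assumed design effect of five, the upper confidence limit on 13% is roughly 16%.

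Could clinicians be justifying catheters after the event? Some might, but even with every unknown counted as inappropriate, another 360 survey-day cases, about one in seven of those judged appropriate, would have to be wrong. With trained assessors and predetermined criteria, I think that much error is unlikely.

So the report can conclude that, by these criteria, inappropriate catheterisation affects a small minority of catheterised inpatients across the participating hospitals: about 5% at placement and 7% on the survey day. I would give the cluster-adjusted intervals and add that counting all unknowns as inappropriate raises these figures only to 10% and 13%, leaving the conclusion intact, although individual hospitals may differ from the pooled result.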